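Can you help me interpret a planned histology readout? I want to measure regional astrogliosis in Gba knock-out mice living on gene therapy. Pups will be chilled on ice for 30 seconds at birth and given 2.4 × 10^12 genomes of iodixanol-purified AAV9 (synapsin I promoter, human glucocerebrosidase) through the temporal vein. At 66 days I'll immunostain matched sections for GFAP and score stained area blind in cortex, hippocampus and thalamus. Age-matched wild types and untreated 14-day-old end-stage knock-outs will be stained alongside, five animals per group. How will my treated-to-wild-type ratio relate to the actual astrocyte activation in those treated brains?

Let's start with the dose. A newborn weighs roughly 1.5 g, so we are giving about 1.6 × 10^15 genomes per kilogram, which is very high. Could the vector or excess enzyme activate astrocytes? It could, but only a small fraction reaches the brain, neonatal delivery favours tolerance, and synapsin largely restricts expression to neurons. An acute capsid response lasting days should have faded over nine weeks, as should any effect of chilling or residual iodixanol. To rival disease-driven gliosis, we would need sustained neuronal injury, which is possible but less likely than incomplete correction. Even then, the GFAP would reflect real activation, so only our explanation of its cause would change.

Next we ask whether the readout runs out of range. Wild-type cortex and much of the thalamus have little GFAP, while hippocampus has plenty. As a rough illustration, going from 2% to 20% area gives a tenfold ratio, whereas a baseline of 20% cannot rise more than fivefold. We would lose discrimination if treated sections approached confluent staining, but that is unlikely in animals rescued to 66 days. The end-stage knock-outs show what severe disease looks like, although their age makes them only an approximate benchmark.

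We can therefore expect the ratio to track actual regional astrogliosis, with values near one indicating little activation and higher values indicating real reactivity. We should treat it as an index within each region and report the raw areas alongside it. Vector-treated wild types would be needed only to attribute any excess specifically to uncorrected disease.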